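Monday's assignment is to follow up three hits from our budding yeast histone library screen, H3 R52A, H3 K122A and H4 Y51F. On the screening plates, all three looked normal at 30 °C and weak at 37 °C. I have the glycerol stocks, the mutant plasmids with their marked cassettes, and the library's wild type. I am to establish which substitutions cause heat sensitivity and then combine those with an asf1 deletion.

These plates describe three stocks with unknown histories. Any could have doubled its genome or gained another mutation while keeping the right markers, and respotting would preserve the error. The decisive job is to remake the alleles.

1. Before crossing anything, I will measure DNA content by flow cytometry next to known haploids and diploids. Failing that, I will dissect a pilot cross to wild type and a control cross. Heavy spore death across genotypes would suggest a ploidy problem and call for rebuilding. Diploidized cells still mate, and triploid meiosis could masquerade as lethality with the asf1 deletion.

2. For an early look, I will put each plasmid into a haploid deleted for both H3-H4 loci, then evict its covering wild-type plasmid. Normal growth at 37 °C will not eliminate a candidate, because extra plasmid copies might mask the defect.

3. For the real answer, I will transform each cassette into a haploid that has one H3-H4 locus replaced by a different marker and the other intact. I will select for the new marker, find colonies that lost the old one, and confirm them by flanking PCR and sequencing.

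4. I will cross in the deletion of the remaining locus, taking a wild-type cassette through the whole procedure as my control.

5. I will check the finished strains' ploidy, freeze them immediately, and spot several independent isolates per allele at both temperatures. A defect could disappear, persist, or worsen enough to show at 30 °C.

6. I will assign heat sensitivity to a substitution only if it reappears and tracks with the allele in tetrads. Those strains then go into the asf1 cross.

Meanwhile I will report these as library strain phenotypes. If old and new strains disagree, that alone will not show that the library is wrong or diploid, since dosage, background and acquired mutations could each be responsible.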